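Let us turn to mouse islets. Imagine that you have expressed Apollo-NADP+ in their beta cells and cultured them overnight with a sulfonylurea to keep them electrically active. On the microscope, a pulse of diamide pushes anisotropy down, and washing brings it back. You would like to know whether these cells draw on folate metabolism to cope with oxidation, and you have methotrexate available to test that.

Think of the experiment as running on two clocks. The stress clock must run long enough for adaptation, so you cannot simply shorten everything. The inhibitor clock should be brief. Methotrexate blocks folate cycling quickly, but with time it can also inhibit NAD kinase. If stress normally builds extra NADP+, overnight drug may prevent that, leaving no surplus for the sensor to reveal. You could wrongly dismiss folate.

First, borrow the larval zebrafish schedule as a starting point: eight hours of 20 µM glibenclamide, with 50 µM methotrexate during only the last hour. That timing is not established for your islets. Pilot several stress durations, including overnight, and several short drug exposures, and estimate the effect size to choose your replication.

Second, divide each mouse's islets among late drug, vehicle, continuous drug and unstressed controls. Add a final-hour UK5099 group, starting from the fish dose of 200 µM, to show that blocking pyruvate cycling produces measurable slowing. Stagger the dishes.

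Third, image five minutes of baseline, five of diamide and ten of washout. Fish receive 10 mM diamide, but titrate it for islets so that oxidation levels off and controls recover.

Fourth, fit each phase separately. Subtract anisotropy at five minutes from anisotropy at twenty, and also find the time each islet takes to complete half of its own rebound. Never force the curve back to baseline, or incomplete recovery will look slow.

Fifth, check for comparable diamide drops, inspect raw baselines, and make sure an unresponsive sensor stays flat.

The signature to seek is a lower plateau at roughly the usual half-time, present with late drug in stressed islets and lost with continuous drug. LY345899 provides a second inhibitor for confirmation. The kinase account is still an inference, which you would begin testing by measuring the NADP pools.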